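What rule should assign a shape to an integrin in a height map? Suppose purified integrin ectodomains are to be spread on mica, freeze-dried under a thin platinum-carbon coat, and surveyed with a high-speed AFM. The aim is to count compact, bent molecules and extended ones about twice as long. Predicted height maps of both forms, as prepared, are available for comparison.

Begin with how the image forms. Line j is recorded at time tⱼ, so

I(x, j) = H(x, j; s, p(tⱼ)) + noise,

where H is the predicted height for shape s in pose p.

If p changes between lines, no single pose accounts for the frame. This is why static fitting loses over half its exact-state accuracy in simulations of a moving membrane protein complex, and why mobile molecules call for a classifier and denoiser trained with line jitter.

Here the molecules are encased in a solid coat. Thus p(tⱼ) = p₀ for every line, and the expression becomes

I = H(s, p₀) + noise.

For independent Gaussian noise of constant variance, the most likely shape and pose minimize Σ(I − aH − b)², where a is a positive height scale and b is an offset. Solving for a and b leaves a residual proportional to 1 − r², with r the correlation between image and template. The best fit therefore has the highest positive correlation, and a twofold length difference separates the candidates clearly.

Search over position and rotation, and count each integrin as bent or extended according to the larger r.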